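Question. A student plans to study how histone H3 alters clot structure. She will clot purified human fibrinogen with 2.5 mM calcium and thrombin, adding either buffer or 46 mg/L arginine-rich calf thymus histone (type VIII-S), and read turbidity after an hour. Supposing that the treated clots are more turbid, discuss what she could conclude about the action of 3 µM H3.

Model answer. The material is defined by a broad property, richness in arginine, but its entire amount is attributed to one molecule. A broad selection collects whatever meets the criterion, so the intended member is overcounted, especially when it is scarce. Sequencing reads that fail to match a mammalian host, for instance, are often all called bacterial, although they include host repeats that exaggerate bacterial coverage.

Here H4 is also rich in arginine, and the core histones purify together. Her 46 mg/L therefore supplies less than 3 µM H3, and the buffer control cannot say which protein changed the clot.

How much less is a matter for analysis. On limited LC-MS/MS evidence, H4 and H2 variants dominate type VIII-S and H3 is minor. She may conclude only that this lot of mixed core histones raises turbidity at 46 mg/L. The rise cannot identify the fraction, whose effects on turbidity and fiber thickness are inconsistent. She should establish its composition by LC-MS/MS and cross-check by 15% SDS-PAGE against purified standards, since tryptic digestion can undercount H3. Any conclusion about H3 requires repeating the experiment with recombinant or individually purified protein.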